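How often is a laboratory's "normal" actually a mutant? I've been reading that standard baker's yeast has a damaged Hap1 regulator, which lifts its free heme. A sensor chosen to suit that strain is usually almost empty in healthy yeast and misses further falls.

Likewise, Pichia X-33, sold as wild type, makes histidine poorly, so its growth in unsupplemented medium understates what the species can do. Each time, an inherited quirk sets the starting level.

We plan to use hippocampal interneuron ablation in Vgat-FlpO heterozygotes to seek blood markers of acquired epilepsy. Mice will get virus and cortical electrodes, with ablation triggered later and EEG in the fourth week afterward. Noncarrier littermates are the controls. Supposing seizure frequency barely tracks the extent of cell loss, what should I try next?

I too would be trusting an established stock's starting level without measuring it, and its own contribution could swamp mine. My equivalent of the raised heme is that these heterozygotes can seize after injection and implantation alone, at rates resembling those weeks after ablation. This is known from just one colony, and unlike the yeast defects it has no proven cause. But my markers might reflect an epilepsy that ablation never produced.

Before raising the virus dose, I'd randomize identically operated carriers to ablation or control treatment. I'd wait two weeks, take at least a week of continuous video-EEG, then record through ablation and four weeks more, since the first week should show the clearest effect. Only a rise from baseline beyond that of control carriers would count as due to ablation.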